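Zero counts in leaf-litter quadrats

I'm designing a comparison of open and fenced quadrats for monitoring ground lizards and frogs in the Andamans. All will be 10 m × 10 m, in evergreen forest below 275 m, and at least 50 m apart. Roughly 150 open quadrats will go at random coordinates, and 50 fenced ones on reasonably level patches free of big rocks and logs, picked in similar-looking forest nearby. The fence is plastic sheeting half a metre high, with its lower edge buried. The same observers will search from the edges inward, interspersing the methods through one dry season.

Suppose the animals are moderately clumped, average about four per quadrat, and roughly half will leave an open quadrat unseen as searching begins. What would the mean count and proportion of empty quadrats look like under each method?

The fenced plots are chosen for level, unobstructed ground while the open ones are random, so the two sets could differ in habitat as well as method. To produce a twofold difference by itself, though, the chosen ground would need to hold twice as many animals, and to erase the effect of escape it would need to hold half as many. Both sets share forest type, elevation, season and observers, and each 100 m² plot averages over many small patches of litter and roots. Rocks and logs tend to shelter animals, so avoiding them would, if anything, lower the fenced counts somewhat. That could narrow the gap a little, but it is unlikely to rival the loss of half the animals.

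Assuming the fence retains the animals and searchers find nearly all that remain, the mean should be about four in fenced quadrats and two in open ones.

For the zeros, a negative binomial is a reasonable description of clumped counts. The probability of an empty quadrat is (1 + m/k)^(−k), where m is the mean and smaller k means stronger clumping. If animals escape independently, m halves while k stays the same. Taking k = 2 as a rough value for moderate clumping gives 11% empty fenced quadrats and 25% empty open ones. Stronger clumping, with k = 1, gives 20% and 33%. The extra zeros come mostly from plots that held only one or two animals, all of which left.

With k = 2, the standard errors of the means would be roughly 0.5 for fenced plots and 0.16 for open plots, so that difference should be clear, although the proportions of zeros will be less precise.

Expect roughly four animals per fenced quadrat, with five or six of the 50 empty, and two per open quadrat, with 35 to 40 of the 150 empty.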